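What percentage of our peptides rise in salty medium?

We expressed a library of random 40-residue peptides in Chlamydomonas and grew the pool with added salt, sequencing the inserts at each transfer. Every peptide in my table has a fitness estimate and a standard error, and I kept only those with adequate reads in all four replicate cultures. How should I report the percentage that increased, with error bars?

Most people would begin by dividing the significant risers by the number of rows. That assumes each row arose independently, but library construction and propagation can turn one insert into many variants a residue or two apart. These are real molecules in your starting pool, so they can clear your filter in all four cultures. A large winning family pushes the percentage up, a large losing one pulls it down, and either makes the error bars too tight.

Group relatives before counting. Calculate mismatches between all pairs, including the constant flanks, or edit distances if lengths vary. Unrelated inserts should differ at roughly 38 of your 40 positions, so relatives will stand out. Try single-linkage clustering at several cutoffs and pick one where the groups stop changing.

From each family, take the member with the smallest standard error, regardless of its fitness. Divide significantly rising representatives by the number of families, and compute a binomial interval from those counts. Report both sequence and family totals, and say that the percentage covers detectable families. If every cluster is a singleton, counting rows was fine.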